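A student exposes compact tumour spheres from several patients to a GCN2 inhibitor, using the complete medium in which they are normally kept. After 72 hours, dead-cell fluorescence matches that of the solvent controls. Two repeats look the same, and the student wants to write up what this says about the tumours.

**Question 1. What should happen before the tumours are called resistant?**

The student should check the medium for Y-27632, which can prevent the core death otherwise visible by day three. Repetition merely reproduces that bias. If it is present, formed spheres should be washed and given inhibitor or solvent, each with and without Y-27632, confirming that withdrawal itself spares their health and structure. This check matters because the evidence is slight and laboratories do not all agree.

**Question 2. How would hidden killing be recognised?**

Dead-cell signal at 72 hours is corrected as integrated density − (object area × mean background), separately for core and rim. Masking appears as an excess over the corresponding solvent control only when Y-27632 is absent. Rich medium suffices, since compact spheres limit their own nutrient supply.

**Question 3. What if the spheres still survive?**

They may lack functional TP53, which this death seems to require. The student should determine its status, include responsive wild-type spheroids, and demonstrate suppression of starvation-induced ATF4. Glutamine deprivation remains exploratory, with reports split between killing and protection.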